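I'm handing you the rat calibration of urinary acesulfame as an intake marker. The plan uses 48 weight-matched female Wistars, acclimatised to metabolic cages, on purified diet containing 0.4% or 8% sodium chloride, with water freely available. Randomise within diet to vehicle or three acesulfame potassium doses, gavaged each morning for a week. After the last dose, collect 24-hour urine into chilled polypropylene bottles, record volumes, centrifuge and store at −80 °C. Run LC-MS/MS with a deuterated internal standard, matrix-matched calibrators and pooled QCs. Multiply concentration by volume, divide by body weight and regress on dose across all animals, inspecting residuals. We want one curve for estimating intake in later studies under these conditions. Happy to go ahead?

For one curve to serve both diets, the same dose must give about the same measured output at either salt level. Rats on 8% salt will drink more and pass several times as much urine, which would wreck a calibration based on concentration. We multiply by volume, though, so dilution drops out. Gavage also keeps the dose independent of appetite and thirst.

Could salt change the amount excreted? It may alter filtration and tubular handling, but acesulfame is well absorbed, essentially unmetabolised and cleared quickly into urine. After a week of daily dosing, output over a full dosing interval should approximate the absorbed dose. A change in clearance would mainly affect timing within that day. Dividing by body weight also keeps output comparable with dose per kilogram if growth differs.

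At the instrument, the two diets give different urine matrices, so we can't expect equal ion suppression. However, the deuterated standard should elute with or very near acesulfame and experience the same suppression within each sample, with matrix-matched calibrators as further support. Degradation is unlikely for such a stable compound in chilled, then frozen, urine.

Collection loss is the error that cancels least well, since urine left on a funnel is a larger share of a small volume. As a rough illustration, losing half a millilitre costs 4% of 12 mL but 1% of 50 mL. That gap is small for an intake marker, and a substantial one should separate the diets in the residuals we already plan to inspect. Later studies under these conditions will also share the average loss.

I would go ahead as planned. I am fairly confident that the risk of salt materially distorting the pooled curve is low, because we measure total daily excretion.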